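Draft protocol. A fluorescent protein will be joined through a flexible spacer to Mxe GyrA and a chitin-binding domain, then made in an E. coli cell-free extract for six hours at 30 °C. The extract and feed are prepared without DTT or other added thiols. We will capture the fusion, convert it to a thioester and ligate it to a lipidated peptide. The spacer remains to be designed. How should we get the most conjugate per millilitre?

Comments. Most readers will fear that reducing agent in the mix will strip off the intein, but your recipe omits it.

The precursor is nevertheless active from the moment it folds, hours before you want it to react. An intermediate that readily meets the intended reagent is often vulnerable to water as well, and a ranking of induced reactions says little about how much survives the wait.

For you, that ranking would be the table of residues preceding the intein. Its favourites, Lys, Arg and Gln, can lose 40–50% to hydrolysis in cells at this temperature. I suspect that extract would behave similarly, spending costly reagents on protein that glows but cannot ligate.

Gly, which the tables discourage, is a good first choice: cellular losses can stay below about 10%, with good recovery on thiolysis. Even in cells the reports are mixed, so test it in your extract as follows.

1. End the spacer in Gly, and build one alternative junction.
2. Run small six-hour reactions at 25 °C and 30 °C. On a thiol-free gel, divide the fusion and free intein intensities by their masses to estimate the fraction lost.
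3. Bind to chitin without thiols. Add 200 mM MESNA in strongly buffered HEPES, pH 7.4, for at least 12 hours at room temperature.
4. Look for residual fusion on the beads and a 124 Da increase in the released protein.
5. Trial-ligate as near 1 mM as solubility permits, and scale up whichever construct gives more conjugate.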